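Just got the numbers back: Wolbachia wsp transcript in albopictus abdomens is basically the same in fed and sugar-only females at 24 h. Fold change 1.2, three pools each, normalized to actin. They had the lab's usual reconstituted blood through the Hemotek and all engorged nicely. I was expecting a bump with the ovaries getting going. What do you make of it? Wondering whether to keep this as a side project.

I'd read that as no detectable change at 24 hours on that particular meal. Check whether its serum or plasma was heat-inactivated, which can remove an early rise in Wolbachia transcripts, though the effect at 24 hours is uncertain. Early ovary growth is also mostly yolk uptake, so Wolbachia needn't keep pace. Three pools could miss a modest rise, and I'd give it one more experiment before shelving it.

1. If the serum was heated, say so in your conclusion. Then split a fresh batch, heat half at 56°C for 30 minutes, mix each half 1:1 with the same washed red cells, and feed both alongside sugar controls.
2. Check the raw actin Cts at equal RNA input. Actin can rise after feeding and hide a parallel rise in wsp, so rerun the existing cDNA with S7 or RpL32. Include a no-RT control, since bacterial DNA amplifies just like the transcript.
3. Measure density as well as expression. Run wsp against a single-copy host gene on DNA, with separate assays for wAlbA and wAlbB if your line carries both.
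4. Separate ovaries from carcasses at 6, 24, 48 and 72 hours, with about five pools each and age-matched sugar controls. Report copies per ovary pair too, because host DNA increases as follicles develop.
5. Confirm that the ovaries really are developing. Engorgement doesn't prove that a reconstituted meal has enough protein, so check the recipe, look for yolk at 24 hours, and let a few females lay. If development is poor, repeat with whole blood.

If the eggs develop normally and density and expression both stay flat on an unheated meal, I'd park it. A consistent rise in either would justify keeping it going.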